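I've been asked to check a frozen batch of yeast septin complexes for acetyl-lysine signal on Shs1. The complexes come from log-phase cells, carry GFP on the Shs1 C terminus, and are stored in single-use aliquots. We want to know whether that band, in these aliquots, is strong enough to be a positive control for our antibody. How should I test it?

I'll be reading a modification on a protein with something fused to it. Attachments can disturb the contacts a protein makes, and C-terminal GFP does greatly weaken the acetyl signal of Shs1. If I were asking about native Shs1, I'd underestimate its acetylation, and would need to recover it untagged through Cdc11-GFP.

But that error requires the fusion to stand in for something else. Here the fusion is the very material we intend to use. If GFP has left too little signal, then "unsuitable control" is the correct verdict on this batch. If the band is clear anyway, the batch will serve.

So I'll test it as it is. I'll thaw an aliquot, run a dilution series in duplicate, and probe one blot for GFP to locate the fusion and the other with our acetyl-lysine antibody at its working dilution.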